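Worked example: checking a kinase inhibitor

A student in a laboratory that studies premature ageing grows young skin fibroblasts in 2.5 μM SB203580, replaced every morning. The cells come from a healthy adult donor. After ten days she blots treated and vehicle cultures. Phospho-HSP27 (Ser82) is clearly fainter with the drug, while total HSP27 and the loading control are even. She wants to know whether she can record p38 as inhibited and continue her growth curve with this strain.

She can. This marker becomes doubtful in Rothmund–Thomson fibroblasts, where it may hold steady although p38 is blocked, and inhibition must then be confirmed by loss of the upper band on a total MK2 blot. Her cells, however, are from a healthy donor. In such cells, blocking p38 reduces MK2 activity and phospho-HSP27 declines accordingly, just as she sees. The even total HSP27 shows that the change reflects phosphorylation and not a loss of protein. She should note that the inhibitor is working and carry on at the same dose.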